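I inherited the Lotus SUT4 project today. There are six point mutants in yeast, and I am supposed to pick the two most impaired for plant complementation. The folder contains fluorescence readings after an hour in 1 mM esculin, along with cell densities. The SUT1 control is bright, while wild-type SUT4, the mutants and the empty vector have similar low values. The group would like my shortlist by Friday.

Normally I would subtract background and express each mutant as a percentage of wild type, but here I would be dividing noise by noise. I need measurable wild-type uptake first.

My main suspect is the esculin concentration. Uptake follows v/Vmax = S/(Km + S), with S the substrate concentration. If Km were 8 mM, the protein would run at 11% of maximum at 1 mM and 50% at 8 mM. With a low maximum, a healthy transporter could vanish into background while high-affinity SUT1 still shines.

First, I will try wild type at 8 mM, alongside 1, 2 and 4 mM, making sure the esculin stays dissolved. Each concentration gets its own empty vector because background may rise. The case for 8 mM rests on little beyond potato SUT4, and other labs have had mixed outcomes, so I will use whichever level separates my strains reproducibly.

For buffer, I will use 25 mM phosphate at pH 5, tuning pH once I see uptake. I will avoid high calcium, which inhibits transport.

I will resuspend each pellet in 200 µL of esculin solution and shake for 60 minutes at 30 °C. Next I will spin at 1,300 × g for five minutes, wash twice with 200 µL of buffer, and read at 367 nm excitation and 454 nm emission. Each reading gets divided by OD600 and compared with its matching vector.

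Then I will add 20 mM sucrose during uptake, with glucose and sorbitol in separate wells. At 8 mM esculin, losing roughly half the signal to sucrose and little to the others would be reasonable.

Only when wild type passes will I rerun and rank the mutants. If it stays flat, it may reject esculin or never reach the plasma membrane, and the shortlist must wait for a radiolabelled sucrose test.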